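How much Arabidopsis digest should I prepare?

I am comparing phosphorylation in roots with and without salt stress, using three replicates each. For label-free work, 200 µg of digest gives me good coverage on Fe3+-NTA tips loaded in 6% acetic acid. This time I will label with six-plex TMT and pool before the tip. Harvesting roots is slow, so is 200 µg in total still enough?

You cannot carry that figure over, because it depends on the recovery of unlabeled peptides. TMT-labeled phosphopeptides tend to slip through both Fe3+-NTA and TiO2 under familiar conditions, and your 6% acetic acid may be too harsh. Use 0.5% instead: bring 250 µL of glacial acetic acid to 50 mL with water, omit acetonitrile, and check for a pH near 3. Equilibrate the iron tip and dissolve the desalted pool in this. The recipe is not meant for TiO2.

Support for the change comes from human cell digests, so test it on spare labeled root digest, half in each buffer. Save everything that runs through, including washes, then dry, desalt and re-enrich it at 0.5%. For each peptide, recovery is roughly its first-eluate precursor area divided by the sum from both eluates. That overlooks anything that never binds, so for a firm budget, compare TMT-labeled standards spiked before and after enrichment.

Your required input is then 200 µg multiplied by unlabeled recovery and divided by labeled recovery. Settle that before you harvest.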